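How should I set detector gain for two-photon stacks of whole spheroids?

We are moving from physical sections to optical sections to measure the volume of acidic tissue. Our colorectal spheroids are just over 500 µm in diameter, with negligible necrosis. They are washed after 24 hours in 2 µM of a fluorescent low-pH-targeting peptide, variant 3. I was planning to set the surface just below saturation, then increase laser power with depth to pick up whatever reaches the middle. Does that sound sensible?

Set your range using a pilot scan through the center, because that is where the most dye should be. Your peptide is a pHLIP. During a day of labeling, acid-driven insertion apparently traps enough of it to overcome limited penetration. The underlying distribution should have a moderately stained shell, a darker layer about 50-100 µm below the surface, and a much brighter interior. Nearly saturating the shell and then raising power risks clipping the region you want to measure.

Leave generous headroom and image spheroids treated with non-inserting K-pHLIP, bearing the same dye, under identical settings. Subtract background and bin voxels every 20 µm by distance from the nearest spheroid surface. Count the volume inside the darker layer where active peptide rises and control does not. Exclude the shell, whose staining by both peptides points to adsorption.

Scattering can make a dye-rich center look weak, so check a few stacks against equatorial cryosections. That also tests the pattern in your cells, which matters because it is only known from one colorectal line.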